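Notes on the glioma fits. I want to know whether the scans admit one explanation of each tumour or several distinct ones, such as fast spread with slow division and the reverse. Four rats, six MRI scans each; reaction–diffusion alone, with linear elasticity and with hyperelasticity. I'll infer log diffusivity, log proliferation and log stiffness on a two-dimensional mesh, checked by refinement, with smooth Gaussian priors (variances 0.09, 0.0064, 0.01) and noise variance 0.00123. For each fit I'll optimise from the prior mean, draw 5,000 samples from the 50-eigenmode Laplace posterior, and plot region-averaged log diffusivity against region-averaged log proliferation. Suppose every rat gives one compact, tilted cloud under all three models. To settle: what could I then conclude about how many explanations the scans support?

Consider where those samples come from. A Laplace posterior is a single Gaussian centred on the optimum you reached. Region averages of the log fields are linear functions of it, so they are Gaussian too. You will get one elliptical cloud whether the true posterior has one mode or several. More samples, eigenmodes or mesh refinement cannot change that, and all rats and models share the same restriction. The approximation might also distort model evidence, but ranking models isn't your question.

Compactness may also partly reflect your priors. Their standard deviations allow only about 30% variation in diffusivity and 8% in proliferation, strongly penalising very different combinations before the scans contribute.

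You could therefore conclude nothing about the number of explanations. You have found one local solution per fit, and its tilt describes the local trade-off. To look for others, optimise from widely dispersed starts, including fast spread with slow division and the reverse, and repeat with broader defensible priors. Compare the misfits and approximate posterior masses of any distinct optima, and profile the full nonlinear objective between them to distinguish separate basins from a ridge. Consistent convergence to one solution would support, though not prove, a single explanation.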